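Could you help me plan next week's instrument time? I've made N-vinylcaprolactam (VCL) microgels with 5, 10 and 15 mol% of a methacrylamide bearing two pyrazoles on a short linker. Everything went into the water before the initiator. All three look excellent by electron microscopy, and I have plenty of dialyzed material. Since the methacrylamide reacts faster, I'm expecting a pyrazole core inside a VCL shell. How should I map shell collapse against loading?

Find out whether there is any VCL to collapse before booking long ramps. Monomers like yours can leave it out of the particles altogether. Expect roughly double the intended comonomer content at lower feeds, and possibly almost pure comonomer at 15 mol%. Having two pyrazoles makes enrichment worse. Your images cannot settle this, because VCL-free particles also form uniform spheres.

1. Dry some of each product thoroughly and weigh it. Record proton NMR in deuterated chloroform with a weighed amount of benzyl benzoate.
2. Pick a pyrazole signal above 6 ppm, clear of the standard and solvent. Calculate comonomer moles as n = n_std × (I/H)/(I_std/H_std), where I is an integral, H is its proton count and "std" denotes the standard.
3. Ignoring crosslinker, obtain VCL moles from v = (m − nM)/139.2, with sample mass m in grams and comonomer molar mass M. Use n/(n + v) as your actual loading.
4. Measure hydrodynamic size at 20 and 50 °C. No change, together with missing poly(VCL) peaks, indicates exclusion. If size and polydispersity both climb, aggregation may be hiding collapse.
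5. Replace failed batches using a long-spacer pyrazole methacrylate, which should follow the feed across your range. If the short linker is essential, use less comonomer, or start VCL and crosslinker alone and add it about three minutes after initiation. Some enrichment will remain, so tune the delay by NMR.
6. Image the new particles, since delayed addition can alter their shape.
7. Run full ramps on the responsive samples. Confirm collapse by turbidity and by fading poly(VCL) signals in heavy water, and check recovery on cooling.

The suggested cause is that pyrazoles near the backbone make growing chains too hydrophobic for VCL to join, but that is unproven. The evidence is narrow and does not separate spacer length from the polymerizable group, so let your own compositions set your loading limit.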